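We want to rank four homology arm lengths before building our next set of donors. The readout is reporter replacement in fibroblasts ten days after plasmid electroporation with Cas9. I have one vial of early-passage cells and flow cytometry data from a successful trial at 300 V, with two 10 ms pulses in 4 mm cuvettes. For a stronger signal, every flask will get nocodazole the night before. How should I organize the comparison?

Settle delivery first, or you may have too few survivors to rank anything. A night in nocodazole can make your proven 300 V lethal to most cells. If you keep that step, limit it to 15 hours and begin at 250 V.

I would drop it, since its benefit is small. Give untreated cells 70 µg/ml nocodazole in the cuvette at your normal voltage, potentially gaining severalfold in apparent knock-in. Evidence is narrow and inconsistent across labs, so try one donor against matched DMSO, then run all four identically in replicate.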